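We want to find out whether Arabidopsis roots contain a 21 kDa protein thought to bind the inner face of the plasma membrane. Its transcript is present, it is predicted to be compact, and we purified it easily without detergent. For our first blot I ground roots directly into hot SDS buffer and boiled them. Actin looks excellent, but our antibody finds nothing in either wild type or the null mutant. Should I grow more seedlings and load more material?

A band reflects both how much protein the roots contained and how much remained detectable after preparation. Boiling can reduce the second quantity to nothing, even for a compact membrane-associated protein that needs no detergent. Actin cannot warn you, because it may tolerate heat that your target does not.

Test temperature before scaling up. Grind and sonicate wild-type and null roots in ice-cold buffer containing protease inhibitors. Add reducing Laemmli buffer, then take two equal portions from each extract. One stands at room temperature for 10–15 minutes, while the other spends 5 minutes at 95 °C. Run them without delay on a shared gel, with heated and unheated purified protein.

Trust a band only if the null lacks it, since unheated proteins may run at unexpected sizes. Use whichever preparation makes that band stronger, and keep boiling if they tie. The precedent is a single bacterial protein, so your comparison must decide. Should both fail, probe unboiled root membranes and establish sensitivity by adding known amounts of purified protein to unboiled extract.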